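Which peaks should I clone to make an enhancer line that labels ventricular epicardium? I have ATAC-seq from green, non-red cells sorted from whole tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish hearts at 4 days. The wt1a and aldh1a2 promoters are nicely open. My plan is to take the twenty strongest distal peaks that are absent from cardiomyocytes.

Revisit the sort before cloning, because your ranking may favor outflow tract enhancers. Some ventricular epicardial cells carry faint mCherry, so your gate depleted the target tissue and probably enriched the outflow tract. Both regions express wt1a and aldh1a2, so neither would warn you. The size of this bias is unsettled. Locate the double-positive cells in single confocal sections of intact 4-day hearts. If they are epicardial, sort again with them included, removing the outflow tracts first, and choose your peaks from that library.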